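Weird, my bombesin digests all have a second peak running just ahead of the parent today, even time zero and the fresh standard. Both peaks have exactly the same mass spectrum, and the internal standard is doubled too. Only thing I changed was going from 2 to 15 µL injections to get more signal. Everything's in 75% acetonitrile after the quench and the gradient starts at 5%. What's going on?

Your injection solvent is almost certainly splitting the peaks. At 2 µL, the 75% acetonitrile mixes with enough mobile phase for the peptide to stick at the head of the column. At 15 µL, some gets carried down the column in the solvent plug and elutes early. That explains the identical spectra and why the standard and internal standard do it too.

To confirm, inject the same vial at 2 µL, then dilute an aliquot fivefold with 0.1% formic acid in water and inject 15 µL. Both should give single peaks.

That dilution only gives you 1.5 times your original load, so for more signal, inject 50 to 75 µL of the diluted sample if your loop allows. Bombesin should focus well from 15% acetonitrile, and a one-minute hold at starting conditions will help. Check your earliest fragments, since hydrophilic products may need the acetonitrile nearer 5%.

If you can't inject that much, evaporate the quenched supernatant and reconstitute in 5 to 10% acetonitrile with 0.1% formic acid. Use low-binding tubes and check recovery, watching for methionine oxidation at +16 Da. For purified enzyme digests, it may be simpler to quench with formic acid to 1% instead, provided that stops your enzyme.

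If the peaks are still doubled at 2 µL, suspect a partly blocked frit or a void at the column inlet, possibly from injecting more precipitated protein. Replace the guard first, then try another column, and spin the samples hard before transferring them to vials.

Today's digests should be fine to rerun. Dilute the standards the same way, and use the new injections for your numbers rather than integrating the split peaks.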